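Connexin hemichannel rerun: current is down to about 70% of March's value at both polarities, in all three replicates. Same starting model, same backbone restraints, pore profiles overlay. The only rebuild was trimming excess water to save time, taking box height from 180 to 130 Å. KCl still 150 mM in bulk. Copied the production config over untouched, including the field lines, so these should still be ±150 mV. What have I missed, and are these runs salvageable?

The unchanged field lines are the problem. With a constant applied field, the voltage is the field times the full periodic box height, so shortening the box lowered it. You ran at 150 × 130/180, or about ±108 mV. That is 72% of March's voltage, which matches your current at both polarities.

The runs are salvageable as ±108 mV data. Recalculate each voltage using the mean box height during production, then compare conductances with March. If they agree within replicate scatter, you have your explanation. You can report both sets on one I–V plot, keeping the polarities separate because hemichannels can rectify. Avoid rescaling the currents and presenting them as measured at 150 mV, since that assumes linearity.

If you need exactly ±150 mV, multiply the field by 180/130, or 1.385. For a 130 Å box, that is 0.0115 V/nm in GROMACS or 0.0266 kcal/(mol Å e) in NAMD. Continue from your final frames and discard the first 10 to 20 ns while the ion distribution settles.

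The exception is if your config specifies voltage rather than field, as with NAMD's eFieldNormalized option. In that case, check the analysis script. Current calculated from charge displacement is divided by box height, so a leftover 180 Å would produce the same 72% factor. Counting complete crossings distinguishes the two, because their rate falls with a lower voltage but is unaffected by that script error.

Should a discrepancy remain, check that you still have roughly 25 to 30 Å of water between the protein and its periodic image along z. A wide pore's access resistance is sensitive to box geometry, so restore some water if the gap is tight.

For future rebuilds, have the setup script calculate the field from the target voltage and equilibrated box height.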